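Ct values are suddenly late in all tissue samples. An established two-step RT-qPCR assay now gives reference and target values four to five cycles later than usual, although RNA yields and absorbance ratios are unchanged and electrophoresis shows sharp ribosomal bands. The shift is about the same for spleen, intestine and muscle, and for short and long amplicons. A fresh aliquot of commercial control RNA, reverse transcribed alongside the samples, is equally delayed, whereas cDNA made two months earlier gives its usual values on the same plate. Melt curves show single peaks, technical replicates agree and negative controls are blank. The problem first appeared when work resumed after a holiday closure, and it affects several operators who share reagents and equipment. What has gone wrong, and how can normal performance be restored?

Reverse transcription is failing, most likely because the shared enzyme lost activity in a freezer problem over the closure. The delayed control RNA clears the extractions, and the normal old cDNA clears the qPCR. Degraded RT buffer, DTT, dNTPs or primers come next, followed by an altered program or faulty heating block.

Check the freezer log and RT program, then reverse transcribe control RNA with old and entirely new reagents, each on the usual block and a second one. If new reagents restore the Cts, discard the old set. If changing blocks does, correct or service the original. If neither helps, replace the shared water and plastics in case of RNase.

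Remake the affected cDNA from stored RNA, since normalization may not correct a 16- to 32-fold loss.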